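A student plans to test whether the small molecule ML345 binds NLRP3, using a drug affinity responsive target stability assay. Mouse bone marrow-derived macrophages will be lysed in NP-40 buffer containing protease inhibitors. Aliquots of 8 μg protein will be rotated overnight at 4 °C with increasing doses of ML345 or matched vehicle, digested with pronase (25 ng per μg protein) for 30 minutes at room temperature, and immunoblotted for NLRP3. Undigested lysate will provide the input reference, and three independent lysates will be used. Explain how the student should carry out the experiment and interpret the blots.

A ligand often makes its target harder to digest. If the NLRP3 band fades with pronase and vehicle but survives progressively better as ML345 rises, the natural reading is that ML345 binds it.

To see this clearly, prime the macrophages with LPS to raise NLRP3 levels, clear the lysate, and divide it into 8 μg aliquots with equal volumes and solvent concentrations. After the overnight incubation, add 200 ng of pronase to each, staggering additions so that every tube gets exactly 30 minutes. Stop by heating in SDS sample buffer. The vehicle sample should lose most, but not all, of its band, so adjust the pronase if necessary. Quantify full-length NLRP3, at about 118 kDa, relative to undigested input in all three lysates.

Could ML345 instead be slowing pronase or stabilising proteins generally? Pronase is a mixture of serine proteases and metalloproteases with overlapping specificities, so one compound is unlikely to suppress enough of them to mimic strong protection. General stabilisation usually takes far higher concentrations than a soluble, micromolar drug provides. Either effect would also spare unrelated proteins, which is easy to see by staining the same membrane for total protein and reprobing for a control that is visibly digested in the vehicle lane. The inhibitors in the lysis buffer are shared by every tube and cannot create a dose response.

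A flat result would not exclude binding, because some ligands leave the cleavage sites exposed. A positive result would not provide an affinity or separate direct contact from binding to a partner in an NLRP3 complex.

The straightforward reading holds. Reproducible, dose-dependent preservation of NLRP3, while other proteins are digested as usual, is good evidence that ML345 engages NLRP3 in the lysate.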